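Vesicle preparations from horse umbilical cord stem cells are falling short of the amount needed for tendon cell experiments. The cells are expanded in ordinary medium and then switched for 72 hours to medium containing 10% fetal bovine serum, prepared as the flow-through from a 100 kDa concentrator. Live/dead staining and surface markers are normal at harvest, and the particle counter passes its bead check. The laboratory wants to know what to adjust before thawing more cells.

The likeliest thing to fix is the serum preparation. A 100 kDa concentrator lets through only a small fraction of serum protein, and you can lose about half the activity of a growth factor such as TGFβ. Cells may then proliferate slowly, even with 10% serum, although their staining and markers look fine. Replace that step with polyethylene glycol (PEG) precipitation, which removes a similar share of particles and preserves around four times the protein.

1. Make a sterile 50% w/v solution of PEG 6000.
2. Bring the serum to 10% PEG. The stock required is serum volume × c/(50 − c), where c is the target percentage, so 200 mL takes 50 mL.
3. Store the mixture at 4°C overnight.
4. Spin it for 30 minutes at 1,500 × g and discard the pellet.
5. Sterile-filter the liquid and add it to medium at 5%. This supplies the equivalent of 4% starting serum and up to 0.5% PEG.
6. Measure particles and protein before and after treating each lot, correcting for dilution. Divide percent particle removal by percent protein loss, and expect roughly two. If too many particles remain, try 10–16% PEG and take the lowest level that suffices, since higher levels cost protein.
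7. Count cells at seeding and at 72 hours, alongside untreated serum at a matched concentration and your usual medium. This is the most important check, because it reveals a stall that staining cannot.
8. Process cell-free medium exactly like the harvest. Subtract its particle count to estimate yield, and divide by it to gauge purity. Both counts include lipoproteins and aggregates.
9. Give separate wells of tendon cells the cell-free preparation and PEG alone.

The recipe has limited backing, in one stem cell type and only at 5%, so let step 7 decide whether it suits horse cells. Whether leftover PEG alters vesicle formation, cargo or uptake is unknown. If you cannot accept it, dilute serum to 25% and ultracentrifuge at 120,000 × g for 18 hours. That can maintain growth at 5% or 10% serum, at the price of more bovine background.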